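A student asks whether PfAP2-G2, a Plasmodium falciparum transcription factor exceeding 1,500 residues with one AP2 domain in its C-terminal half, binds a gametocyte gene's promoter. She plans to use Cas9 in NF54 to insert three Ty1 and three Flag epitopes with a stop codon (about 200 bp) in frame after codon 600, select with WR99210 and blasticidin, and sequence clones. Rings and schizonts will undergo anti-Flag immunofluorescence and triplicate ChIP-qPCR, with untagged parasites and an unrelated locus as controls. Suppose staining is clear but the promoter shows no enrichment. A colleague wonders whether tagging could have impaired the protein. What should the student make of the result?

Let's draw the protein and mark the insertion. We have more than 1,500 residues, with the AP2 domain somewhere beyond residue 750. The cassette goes in after codon 600 and carries a stop codon, so translation ends before the DNA-binding domain is made. Blood stages are haploid, so a correctly edited clone has no intact copy.

Now what do our readouts detect? Anti-Flag recognises the epitope on that N-terminal fragment. Clear staining, even in the nucleus, shows only that the fragment is expressed. ChIP then recovers whatever DNA is crosslinked to it. Could a partner protein still recruit it to the promoter? Possibly, but we cannot rely on that. We would expect no enrichment whether or not normal PfAP2-G2 binds there, and neither untagged parasites nor an unrelated locus separates those cases.

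So the colleague's concern holds, because this design truncates the protein and probably disrupts its function. The negative result says nothing about binding by full-length PfAP2-G2. We should move the tag to just before the native stop codon, confirm a full-length product by western blot, and repeat the ChIP, ideally with a positive-control locus. The truncated line could still serve as a control lacking the AP2 domain.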